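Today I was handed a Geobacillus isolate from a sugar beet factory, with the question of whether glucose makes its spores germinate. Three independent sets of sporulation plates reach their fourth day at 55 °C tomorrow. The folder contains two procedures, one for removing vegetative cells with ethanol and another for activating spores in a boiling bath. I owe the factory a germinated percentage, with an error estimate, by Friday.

Above all, I must pick just one of those procedures for the spores I report on. They look like consecutive steps, yet each is an activation, and running ethanol and then heat can wipe out nearly the whole glucose response. I could easily send the factory a false negative.

Tomorrow I'll harvest into water and make four tubes per set. Tube A stays untreated. B gets 50% ethanol at 25 °C for an hour, then four water washes. C gets 30 minutes at 100 °C, then ice. D gets B's treatment followed by C's, because the evidence is narrow and I want to see whether this isolate shares the problem.

Each tube will be assayed at 55 °C in plain buffer and in 100 mM glucose. Under phase contrast, I'll tally 100–150 spores at zero and four hours. The dark-plus-grey fraction p has standard error √[p(1−p)/n], where n is my tally, and under about 5% is below quantification. Friday's answer comes from B and C, reported separately. If both fail, I'll check viability on rich agar.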